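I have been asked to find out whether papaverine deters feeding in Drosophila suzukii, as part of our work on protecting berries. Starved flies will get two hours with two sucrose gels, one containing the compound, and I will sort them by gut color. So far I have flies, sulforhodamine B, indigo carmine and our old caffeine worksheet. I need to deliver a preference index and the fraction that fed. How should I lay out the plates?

I should put sulforhodamine B (0.5 mg/mL) in the papaverine gel and indigo carmine (0.25 mg/mL) in the plain gel on every test plate, alternating only their positions.

My habit from caffeine is to reverse the colors on half the plates. But papaverine makes indigo carmine less visible over time. A fly full of blue papaverine gel could look empty, and one that sampled both gels could look as though it ate only the red sucrose. I would report too much deterrence and too little feeding, and averaging both arrangements would only halve the error.

Fixed colors leave any dye preference uncanceled, so I also need separate plates with plain sucrose in both colors. My index will be (red − blue)/(red + blue + purple), with negative values meaning avoidance. Participation will be colored flies over all flies, and each plate must reach 50%.

The fading is only a qualitative observation, so I will compare dyed gels with and without my highest dose, fresh and after the full storage and feeding time.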